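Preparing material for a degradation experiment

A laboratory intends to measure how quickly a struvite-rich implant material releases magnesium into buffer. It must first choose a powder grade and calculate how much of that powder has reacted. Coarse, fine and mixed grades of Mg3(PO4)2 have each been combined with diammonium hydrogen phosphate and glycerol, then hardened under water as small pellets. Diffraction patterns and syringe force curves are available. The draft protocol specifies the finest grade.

Establish which hydrate each pellet contains before committing to a grade. In glycerol pastes, powder of a few micrometres can yield dittmarite with almost no struvite, apparently because water penetrates poorly even into small pellets. The draft protocol could thus assign a release rate to the wrong mineral.

Obtain Rietveld weight fractions and divide each by its molar mass: 245.4 g/mol for struvite, 155.3 for dittmarite, 174.3 for newberyite and 262.9 for Mg3(PO4)2. Sum the first three results to give P, and call the fourth R. Magnesium conversion, neglecting amorphous material, is P/(P + 3R). Raw residual percentages mislead because bound water adds mass. Expect finer milling to change the hydrate while leaving conversion roughly level.

Specify powder near 13 µm for the most struvite. If the force curves demand easier delivery, substitute up to about one quarter 3–4 µm powder. Support for these sizes comes from one formulation and does not cover coarser grades, so verify the phases in the final pellets. A higher struvite content does not itself establish better performance in the body.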